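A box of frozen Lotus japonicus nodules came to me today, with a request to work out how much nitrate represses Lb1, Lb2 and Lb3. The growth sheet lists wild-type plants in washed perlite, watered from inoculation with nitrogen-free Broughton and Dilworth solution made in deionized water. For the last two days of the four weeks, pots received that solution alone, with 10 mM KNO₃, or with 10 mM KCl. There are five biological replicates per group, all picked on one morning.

My fold changes will depend on what the controls were given. Trouble arises when the routine feed includes a little nitrate, such as 0.5 mM. Nodules form normally, but leghemoglobin transcripts may already be down by something like half, which would halve the apparent fold repression. According to the sheet, these plants had nitrogen-free solution throughout, and the controls stayed on it. There was no background nitrate to depress the baseline, so the ordinary comparison of treated and untreated plants is right. I need no correction and no new plants.

1. I will extract RNA from all fifteen samples, remove genomic DNA, check integrity and reverse-transcribe equal amounts. The shared harvest already takes care of age, which matters particularly for Lb1.
2. I will assay the three genes individually, since plentiful Lb3 would swamp a combined signal. Lb1 and Lb2 have nearly identical coding regions, so Lb1 gets one primer in its 3′ untranslated region and Lb2 gets one in its 5′ untranslated region.
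3. I will determine primer efficiencies from dilution series and use them to convert Cq values into quantities.
4. After confirming that ubiquitin and eIF4A hold steady across the groups, I will divide each quantity by their geometric mean.
5. I will check that the KCl samples resemble the untreated ones. Any difference would mean that salt contributes to the response.
6. I will also run class 1 phytoglobin. It should climb at this dose, and a rise alongside falling leghemoglobin would argue against general RNA loss.
7. For each gene, I will calculate fold repression as untreated expression divided by nitrate-treated expression, with a confidence interval from the biological replicates on a log scale.

I will report those ratios as they stand, as the two-day transcript response to 10 mM nitrate. They will not tell me whether protein or nitrogen fixation fell.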